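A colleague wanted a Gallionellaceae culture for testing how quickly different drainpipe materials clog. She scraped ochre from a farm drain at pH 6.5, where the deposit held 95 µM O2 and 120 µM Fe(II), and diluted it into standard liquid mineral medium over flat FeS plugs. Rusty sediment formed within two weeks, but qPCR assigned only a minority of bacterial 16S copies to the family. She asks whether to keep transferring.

She should rebuild the tubes first. In liquid, cells sink with their oxides onto the FeS, where oxygen is nearly absent, and every transfer repeats this. She should set a plain 0.5% agarose base, tilt the tube about 45° and cast the FeS plug on one side, leaving a bare shelf to catch cells. The liquid should match the drain's Na, K, Mg and Ca, with air above it. In uninoculated tubes, she should measure O2 and Fe(II) at the shelf, adjusting plug size or liquid depth to approach the drain's values.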